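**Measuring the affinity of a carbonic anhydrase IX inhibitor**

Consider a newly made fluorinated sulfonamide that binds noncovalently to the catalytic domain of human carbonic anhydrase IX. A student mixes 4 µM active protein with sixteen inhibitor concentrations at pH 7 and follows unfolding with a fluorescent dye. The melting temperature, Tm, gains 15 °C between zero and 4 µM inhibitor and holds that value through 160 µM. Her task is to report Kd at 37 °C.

The choice of points matters most. At equilibrium, excess inhibitor should keep raising Tm. Picomolar binders sometimes stop at one equivalent, perhaps because they dissociate too slowly during heating. A whole-curve fit interprets the missing rise as weaker binding and can inflate Kd by an order of magnitude.

Instead, anchor the model at the ligand-free Tm and the 4 µM point:

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku).

Here Lt and Pt are total molar ligand and active protein. Ku is the unfolding constant at Tm, calculated from the ligand-free Tm and fixed unfolding enthalpy and heat capacity change. Extrapolate to 310 K using the binding enthalpy and the van 't Hoff equation. Display the plateau unfitted.

Next, weaken binding by titrating at pH 5, with unfolding parameters for that buffer. Convert both results using the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz):

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))].

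Agreement within roughly twofold supports the estimate without proving accuracy. Because anchoring rests on narrow evidence, also check by calorimetry near pH 10, where binding becomes nanomolar.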